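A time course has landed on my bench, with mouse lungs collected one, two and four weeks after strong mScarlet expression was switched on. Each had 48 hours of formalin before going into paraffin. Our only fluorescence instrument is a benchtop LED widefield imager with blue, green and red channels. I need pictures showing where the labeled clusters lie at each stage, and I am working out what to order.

Image first, before any retrieval or antibody touches these slides. That is my priority, because mScarlet this abundant can come through embedding dimmed yet easy to see. Starting with immunostaining would turn an hour into two days, and its heating step might remove what survived.

My shopping list is therefore mostly aqueous antifade with DAPI. I'll melt the paraffin briefly near 60°C, dissolve it with two xylene changes of 3 minutes, and allow 3 minutes each for 95% ethanol, 75% ethanol and distilled water. Then I'll mount and go directly to the imager. The brightest cells in the series will set my exposure, just under saturation, for every stage and for a lung lacking the reporter. I want red cell profiles that plainly beat that lung and stay dark in green.

I can't assume success, as some labs lose even highly expressed reporters in paraffin. I'll order enough antibody to compare neighboring sections from a known positive animal, and to stain spares from any weak or blank stage. Darkness at one week wouldn't prove that expression starts later.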